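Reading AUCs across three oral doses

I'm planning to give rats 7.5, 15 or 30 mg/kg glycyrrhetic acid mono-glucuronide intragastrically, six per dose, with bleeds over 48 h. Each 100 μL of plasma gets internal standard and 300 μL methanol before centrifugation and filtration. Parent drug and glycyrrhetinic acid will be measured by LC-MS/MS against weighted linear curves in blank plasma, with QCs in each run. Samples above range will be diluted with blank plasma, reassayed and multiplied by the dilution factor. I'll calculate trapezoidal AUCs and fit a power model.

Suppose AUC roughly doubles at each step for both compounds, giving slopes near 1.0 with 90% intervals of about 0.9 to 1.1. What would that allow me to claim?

A power-model slope of 1 means that AUC is proportional to dose. Across your fourfold range, slopes of 0.9 to 1.1 correspond to a dose-normalized AUC ratio of roughly 0.87 to 1.15, inside the conventional 0.80 to 1.25 limits.

Diluted samples will come mostly from the top dose, so could dilution bias the slope? Blank plasma keeps their matrix the same as the calibrators' and brings them into the linear range, leaving mainly a few percent of pipetting error. Even a 5% bias in the entire top-dose AUC would shift the slope by only about 0.035, too little to disguise substantial nonlinearity.

You can claim that systemic exposure, measured as AUC over 48 h, to both the mono-glucuronide and its metabolite glycyrrhetinic acid is dose-proportional in rats after single intragastric doses of 7.5 to 30 mg/kg.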